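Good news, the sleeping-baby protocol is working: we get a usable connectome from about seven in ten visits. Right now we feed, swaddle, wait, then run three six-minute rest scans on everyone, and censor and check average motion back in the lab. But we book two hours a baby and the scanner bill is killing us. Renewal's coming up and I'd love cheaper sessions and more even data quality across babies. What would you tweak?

I'd monitor motion live, with software such as FIRMM, and scan to a clean-data target. Still babies finish early, and restless ones get extra minutes while they're there, which evens out quality.

Try ten minutes below your usual displacement threshold, capped at about 25 minutes of scanning. First replay your existing scans against that rule to check connectome reliability and estimate savings for the renewal. If live monitoring isn't available, calculate motion between runs. Back in the lab, also check whether connectivity tracks the proportion of frames kept, since average motion after censoring can look fine in a baby who lost half the scan.

The bigger saving may be the waiting, since rest scans fill only 18 of your 120 minutes. Feed, fit ear protection and settle babies in a vacuum immobiliser outside the scanner room, off the clock. Then pilot 75 to 90 minute bookings, or stagger two families in one block so whoever sleeps first goes first.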